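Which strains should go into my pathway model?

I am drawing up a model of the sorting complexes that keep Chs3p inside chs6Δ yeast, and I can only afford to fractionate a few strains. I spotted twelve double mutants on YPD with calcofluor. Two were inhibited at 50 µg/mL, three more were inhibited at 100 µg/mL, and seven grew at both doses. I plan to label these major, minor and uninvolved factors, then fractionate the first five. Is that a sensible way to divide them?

Those labels could put the wrong complexes in your model and leave real ones out. At 100 µg/mL on YPD, trafficking mutants can be sensitive without extra chitin, presumably through other defects. At 50 µg/mL, partial suppressors can look fully resistant. Retest all twelve on buffered synthetic complete medium, where chitin production is reportedly higher.

1. For one liter, sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL total. Cool and add 100 mL sterile 0.7 M potassium phosphate, pH 7.0. Without buffer, the dye precipitates.
2. Add Fluorescent Brightener 28 (calcofluor) to 50 µg/mL, and pour matching plates without it. YPD at the same dose is an optional aid for telling strong suppressors from weak ones.
3. Pilot wild type, chs6Δ, the strong positive chs6Δ apl2Δ, the weak positive chs6Δ apl6Δ and the nonspecific control chs6Δ apl1Δ. Take the lowest dose that separates the weak positive from chs6Δ and spares the nonspecific control. This approach rests on little evidence, from YPH499, so your background may differ.
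4. Spot tenfold dilutions of your mutants with those controls. Grow at 30°C and read on days two and three. Retain anything reproducibly more inhibited by dye than chs6Δ, even if only on synthetic medium.
5. For candidates and doubtful negatives, extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes. Wash the pellet and digest with chitinase at pH 6.0 and 37°C for 18 hours.
6. Measure N-acetylglucosamine by the borate and dimethylaminobenzaldehyde reaction at 570 nm against 0–2 mM standards. Chitin (nmol/mg) = concentration (mM) × digest volume (µL) ÷ cell mass (mg). Normalize to wild type and compare with chs6Δ across independent experiments.

Spend your fractionations on strains whose chitin has risen, and build the model once you know whether their Chs3p reaches the surface.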